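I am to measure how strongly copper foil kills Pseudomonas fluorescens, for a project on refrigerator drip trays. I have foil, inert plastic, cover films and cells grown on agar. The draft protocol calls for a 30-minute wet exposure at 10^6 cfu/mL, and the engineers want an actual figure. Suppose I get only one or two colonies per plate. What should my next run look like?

My reflex would be to shorten the exposure, but that changes the kill, and I would no longer have a 30-minute figure. What I need is more survivors from the same exposure.

Loading more cells does that for E. coli ATCC 8739 in wet films on pure copper at 35 °C, where the half-hour log reduction doesn't measurably slip across about 10^5 to 10^9 cfu/mL. I can't assume that for Pseudomonas, and the effect of density differs from lab to lab, so I'll treat it as worth testing.

I'll harvest extra agar plates, because broth-grown cells could be tougher and make it seem that crowding protects them. From each replicate harvest I'll make suspensions at 10^6 and 2 × 10^8 cfu/mL. Both go on foil and plastic in one session, for one exposure brief enough that I can count both. Then I'll work out log10(plastic count / foil count).

A gap larger than my replicate scatter will tell me that density affects this assay. If there is none, I'll run the full 30 minutes with the heavy suspension and give the engineers its density along with the result.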